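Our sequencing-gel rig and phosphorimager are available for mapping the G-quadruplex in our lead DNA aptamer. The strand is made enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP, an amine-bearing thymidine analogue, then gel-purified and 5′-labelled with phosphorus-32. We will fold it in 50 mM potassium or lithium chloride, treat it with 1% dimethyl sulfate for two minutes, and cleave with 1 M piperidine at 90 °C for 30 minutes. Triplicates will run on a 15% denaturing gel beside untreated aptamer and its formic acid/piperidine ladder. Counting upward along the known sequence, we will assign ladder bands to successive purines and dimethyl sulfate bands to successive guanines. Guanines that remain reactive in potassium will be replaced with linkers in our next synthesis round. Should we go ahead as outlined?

Counting bands works when every expected base gives one band and no other base gives any. In ordinary DNA, formic acid removes purines, dimethyl sulfate methylates guanine N7, and thymine survives hot piperidine. Here every thymine has been replaced with a base carrying an allylic amine, so I need to consider what that changes.

The amines are largely protonated during electrophoresis, adding mass and offsetting phosphate charge. Spacing will be uneven, but longer fragments should generally still run more slowly, and the ladder carries the same modifications. That alone should not spoil the order. Could the amines consume the dimethyl sulfate? A 1% solution is about 100 mM, vastly more than the aptamer supplies, so I can dismiss that too.

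Chemical stability is less reassuring. The side chain places a double bond in conjugation with the uracil ring, with a reactive amine beside it. Acid, methylation or oxidation could alter this system, and 1 M piperidine at 90 °C is both a strong base and a nucleophile. Damage that saturates or opens a pyrimidine ring can release the base and break the backbone. I cannot be sure this happens appreciably, but footprinting cuts each site in only a few percent of molecules, so even modest cleavage at modified uridines could rival real bands.

One extra band would shift every assignment above it. A uridine band would also probably persist in potassium, looking exactly like an exposed guanine, so you could replace an essential quartet base with a linker. Triplicates would reproduce the error, the untreated lane never meets piperidine, and the ladder could contain the same extra bands.

I would not go ahead with assignment by counting alone, as cleavage at the modified bases is a credible risk, though unproven. Add a piperidine-only lane of the modified aptamer, and anchor the bands to labelled, identically modified fragments of known length, allowing for their different 3′ ends. Replace only guanines whose positions are confirmed that way.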